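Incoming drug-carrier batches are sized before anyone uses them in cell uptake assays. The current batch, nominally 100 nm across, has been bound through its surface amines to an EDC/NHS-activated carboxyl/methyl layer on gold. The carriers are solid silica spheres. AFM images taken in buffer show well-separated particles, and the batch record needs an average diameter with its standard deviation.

This mounting can flatten or rupture membrane vesicles, for which poly-L-lysine/glutaraldehyde on mica is the better starting point. Solid silica cannot spread that way, so follow the routine procedure.

1. Keep the existing chip, because attachment leaves these spheres their original shape.
2. Level the images using empty areas, so that all heights share one baseline.
3. Take the peak heights of about 100 single spheres as their diameters, because the tip inflates widths.
4. Enter the average and standard deviation directly, since there is no deformation to correct.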